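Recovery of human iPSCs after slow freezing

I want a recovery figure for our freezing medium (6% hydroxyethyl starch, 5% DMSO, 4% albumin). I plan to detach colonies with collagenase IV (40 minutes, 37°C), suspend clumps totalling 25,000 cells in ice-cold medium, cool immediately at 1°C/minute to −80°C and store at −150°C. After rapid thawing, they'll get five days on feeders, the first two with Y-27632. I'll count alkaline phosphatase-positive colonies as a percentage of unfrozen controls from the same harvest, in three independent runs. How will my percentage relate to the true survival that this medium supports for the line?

I'll follow the cells from the dish. Collagenase IV lifts colonies as large, tightly joined clumps, often roughly hundreds of micrometres across. In the freezing medium, starch and albumin stay outside the cells, while DMSO must work inward. Cold slows its entry, and immediate cooling leaves only minutes before ice forms. Interior cells also lose water more slowly, and intracellular ice can spread between neighbours, so much of each large clump is vulnerable.

Storage should lose little. On thawing, damaged clumps disintegrate or fail to attach and leave with the medium. Y-27632 limits apoptosis but cannot repair ice damage. The unfrozen controls share the harvest, yet pay no freezing penalty for size, so normalising does not cancel this loss.

Finally, I count colonies. A partly surviving clump still scores one, and fragments can score several. That pushes the percentage upward, though probably too little to offset widespread clump failure.

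I therefore expect your percentage to understate what the medium can support, possibly severalfold, and to describe colony recovery from this particular harvest. I would compare it with small clusters made using EDTA, or Accutase-dissociated cells, each with its own unfrozen control and viable cell counts.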